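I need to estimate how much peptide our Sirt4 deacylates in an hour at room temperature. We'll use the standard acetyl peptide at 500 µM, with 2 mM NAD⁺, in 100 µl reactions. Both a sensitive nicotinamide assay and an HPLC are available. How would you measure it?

Nicotinamide is easier, though an indirect total reads high if something else contributes. HIV protein in culture fluid, for example, can overstate particle release after drug treatment, probably because soluble protein gets counted too.

Here, the equivalent would require a peptide that stimulates NAD⁺ hydrolysis without being deacylated. Hydroxymethylglutaryl peptide does that to Sirt4, so product is only about 40% of nicotinamide even after blank subtraction. But yours is the acetyl peptide, for which the two match about one for one under these conditions.

Go ahead with the nicotinamide assay. Subtract the usual no-peptide blank and take the remainder as deacetylated peptide, so that a net 5 µM means about 5 µM product.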